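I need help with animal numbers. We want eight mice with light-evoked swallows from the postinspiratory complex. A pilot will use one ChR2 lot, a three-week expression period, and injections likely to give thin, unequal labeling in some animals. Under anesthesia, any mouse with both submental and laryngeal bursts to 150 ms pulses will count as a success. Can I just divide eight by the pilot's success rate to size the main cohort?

That calculation depends on what counts as success when a coordinating circuit is reached only in part. Incomplete recruitment doesn't always announce itself by a missing output. Every output can be present while the relationship among them is lost. If your thinly labeled mice pass on that basis, the pilot rate will be too high and you will order too few animals.

In this preparation, sparse, uneven expression can spare the submental burst yet reverse the sequence, so that the laryngeal peak comes first. Unlike a swallow, the response is contained within the pulse and expands with it. The evidence is too slight to give you a dependable frequency or a cell-count cutoff, so the pilot must supply your own estimate.

Allow time in each session for water swallows and for 25 pulses at each of five lengths from 40 to 200 ms. Cover the whole breathing cycle, since failures late in expiration say little. Count a mouse as successful only if light evokes events that peak in the submental channel first, continue beyond short pulses, and stay about the same length throughout the series. Tally mice with only reversed, pulse-following bursts as a separate group from swallowers, laryngeal responders and nonresponders.

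Then divide eight by the fraction of true swallowers. If, say, that fraction were one half, you would need sixteen mice, plus a margin for surgical losses and the pilot's uncertainty.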